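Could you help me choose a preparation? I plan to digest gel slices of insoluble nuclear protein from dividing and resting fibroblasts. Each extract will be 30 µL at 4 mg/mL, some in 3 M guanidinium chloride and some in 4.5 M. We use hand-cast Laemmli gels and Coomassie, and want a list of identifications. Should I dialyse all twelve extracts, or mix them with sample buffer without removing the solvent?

Your choice turns on how much harm an incompatible ingredient really does. Two components can precipitate conspicuously without taking all the analyte with them, so an ugly start need not predict a failed separation.

Guanidinium will precipitate dodecyl sulfate in your wells, but enough protein still gets into the gel, probably by migrating early. Writing off those lanes would cost you twelve tiny dialyses of poorly soluble material.

Skip the dialysis. Samples at about 3 M can yield Coomassie-stained lanes suitable for digestion, although the fraction recovered is unknown. Add 15 µL of water to each 4.5 M extract so that all the salt concentrations agree, and correct your loads for the dilution. Combine four volumes of sample with one of 5× Laemmli buffer, boil, and load straight away. Hold at 80 V until you see both precipitate in the wells and dye inside the stacking gel. With the power off, flush the wells and put fresh running buffer in the gel compartment, then complete the run.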